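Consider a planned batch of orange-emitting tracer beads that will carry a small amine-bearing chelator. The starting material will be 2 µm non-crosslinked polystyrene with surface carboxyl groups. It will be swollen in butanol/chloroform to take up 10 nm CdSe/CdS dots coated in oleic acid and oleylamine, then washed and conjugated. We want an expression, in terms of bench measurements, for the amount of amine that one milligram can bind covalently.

The telling detail is that the dots go in before the amine goes on. Swelling deposits them at the surface where coupling must occur, and the beads retain only about a third of their small-amine capacity.

Let T be the acid total from titration and C the amount of amine that couples. Titration counts groups that exchange protons, whereas coupling needs groups that can be activated and reached by a larger molecule. Before loading, T is roughly 3C. Loading raises T and lowers C, leaving T near 10C. Oleate might contribute acid that only protons can reach, but this is conjecture. Whatever the reason, neither the original C nor the original ratio carries over, so we need a signal produced only by amine coupled to the loaded beads.

First, make the usable groups reactive by treating m = 5 mg of loaded beads with excess EDC/sulfo-NHS for 1 hour in MES, pH 5.

Next, tag them overnight with 0.2 µmol of N-APPA in phosphate, pH 8, and wash. Each coupled amine now holds one pyridyl disulfide on a bead.

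Then expose the beads to 4 mM TCEP for 45 minutes in a known volume V. Each tag sheds one 2-thiopyridone, giving a concentration of Cm/V.

Finally, remove the beads, so that their scattering and the dots' absorption do not contribute, and read the supernatant's absorbance A at 343 nm. Beer's law gives A = εlCm/V, and hence

C = AV/(εlm), with ε = 8,000 M⁻¹cm⁻¹.

Supposing A = 0.80, V = 0.001 L and path length l = 1 cm, the release is 100 nmol and C is 20 nmol/mg.

This equals capacity only if the reporter saturates the sites. Since 0.2 µmol spread over 5 mg imposes a ceiling of 40 nmol/mg, increase the dose until C holds steady, and base the chelator reaction on that steady value.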